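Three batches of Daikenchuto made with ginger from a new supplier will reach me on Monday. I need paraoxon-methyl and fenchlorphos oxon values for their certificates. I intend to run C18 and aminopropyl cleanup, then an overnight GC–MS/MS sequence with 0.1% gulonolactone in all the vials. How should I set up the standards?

Ordinarily I'd use solvent standards and trust gulonolactone to offset enhancement, but here that misses about half of each oxon and could certify a failing batch.

I'll compare blank extract spiked after cleanup against matching spiked solvent, both protected and equally aged. A background-corrected response under 70% sends me to matrix-matched standards or standard addition. Neither is assured to work, so independent spikes added before extraction must give 70–120% across my range, with relative standard deviation within 20%. I'll issue certificates once the calibration clears that test.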